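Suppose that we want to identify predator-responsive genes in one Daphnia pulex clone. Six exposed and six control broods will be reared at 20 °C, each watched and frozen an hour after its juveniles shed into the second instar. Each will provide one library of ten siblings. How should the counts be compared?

The design compares developing animals within one named stage. Such a label can conceal differences in progress, which masquerade as treatment effects when one group is further along. Late in a Daphnia instar, for example, equally old broods can divide into premolt and lagging sets, and an excess of exposed laggards makes premolt genes seem repressed.

For this to happen, broods must be at different points in the molt cycle when collected. These are all taken an hour after an observed molt. A slow brood is simply frozen later, in the same early postmolt condition as the rest.

The standard analysis is therefore appropriate. Retain all twelve libraries, normalize for depth, fit a negative binomial model with `~ treatment`, and control the false discovery rate.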